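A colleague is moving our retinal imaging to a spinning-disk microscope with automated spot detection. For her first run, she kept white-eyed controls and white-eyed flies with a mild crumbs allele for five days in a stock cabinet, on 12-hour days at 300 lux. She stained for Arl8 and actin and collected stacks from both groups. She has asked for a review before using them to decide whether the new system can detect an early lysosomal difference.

These samples cannot fairly test the microscope, because the difference may never have developed. It requires light, probably to drive rhodopsin into the degradative pathway. Although white eyes lack screening pigment, 300 lux may be nearly tenfold too dim, and better optics cannot compensate.

She should prepare new adults on carotenoid-containing food at 25°C, giving them five days of 12 hours at 2,100–2,500 lux and 12 hours of darkness. Brightness must be measured at the vials. This mutant stays intact for ten days on that schedule, whereas uninterrupted light makes controls cluster and removes the contrast.

After dissecting both groups about six hours after lights-on, she should confirm intact rhabdomeres and look for Arl8 rows near their bases in controls. Only then should she compare spot size and intensity, normalized to that run's controls.

The minimum effective brightness is unknown, and a different lamp spectrum needs a pilot. Her existing stacks offer a quick check: controls with no rows and few clusters point to insufficient light.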